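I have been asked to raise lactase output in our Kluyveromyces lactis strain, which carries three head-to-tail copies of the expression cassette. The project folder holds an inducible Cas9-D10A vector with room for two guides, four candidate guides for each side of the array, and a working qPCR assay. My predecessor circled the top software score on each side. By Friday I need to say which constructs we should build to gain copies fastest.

Before ordering the circled pair, I should ask whether I even want two winners. In Saccharomyces, two strong nicks can add fewer copies than their separate rates predict, or none, while a feeble guide can multiply what a strong one does. I want one strong side and one gentler side.

Software scores will not identify those, so I will induce each guide alone in this very strain. My rate is (final copies − initial copies) / generations, with generations summed as log2(final density / initial density) over passages.

The fastest guide becomes my anchor. Across the array, I will try a partner with a third to half of its rate, and also a nearly inactive one. Each pair gets three cultures for about three days, beside its single guides and a no-guide control. I will keep whichever pair adds the most copies per generation, then check its array with long reads and its clones for lactase activity.

The evidence covers few pairs and may not transfer to K. lactis, so I will include my two strongest opposing guides as a check.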